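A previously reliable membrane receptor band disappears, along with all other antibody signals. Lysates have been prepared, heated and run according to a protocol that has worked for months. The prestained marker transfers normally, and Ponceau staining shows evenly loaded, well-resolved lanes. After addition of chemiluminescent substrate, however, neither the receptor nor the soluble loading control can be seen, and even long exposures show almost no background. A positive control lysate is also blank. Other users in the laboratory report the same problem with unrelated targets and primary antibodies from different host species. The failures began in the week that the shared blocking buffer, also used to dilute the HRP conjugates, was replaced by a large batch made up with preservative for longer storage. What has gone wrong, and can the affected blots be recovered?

The preservative is almost certainly sodium azide, which inhibits HRP. Diluting the conjugates in it would abolish both signal and background for everyone. The proteins on the membranes are unharmed, so the blots should be recoverable.

Check the recipe, then add 1 µl of conjugate stock to a little mixed substrate in the dark. A blue glow shows that both work and points to the buffer. If there is none, try new substrate, the other shared reagent that could explain this.

To recover the blots:

- Rewet any dried PVDF in methanol, or nitrocellulose in TBS.
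- Wash four times for 10 minutes in azide-free TBST.
- Block for 30 minutes in fresh 5% milk or BSA in TBST.
- Incubate for an hour with freshly diluted conjugate in azide-free buffer, then wash and develop.

If the signal is weak, inactive conjugate may be occupying the primary antibody. Strip, reblock and repeat both antibody incubations, rerunning the lysates only if that fails.

Discard all conjugate dilutions made in the suspect batch, and label the bottle. Make future blocking buffer fresh or freeze it in aliquots. Azide at 0.02% remains fine for storing diluted primaries, provided blots are washed well before the conjugate is added.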